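An analyst would naturally assume that selenium extracted from well-rinsed plankton came from inside them. Yet saline leaves selenite on the cell surfaces, inflating the internal figure. Successive washes containing phosphate bring that figure down while sparing the cells' organic selenium.

Purified photosynthetic complexes also carry extras, in the form of loosely held carotenoid. If mutant and normal samples carry different amounts, the mutation seems to have altered their built-in pigments. Another gentle separation shows which differences last. In both cases, surviving a cleanup is mistaken for belonging.

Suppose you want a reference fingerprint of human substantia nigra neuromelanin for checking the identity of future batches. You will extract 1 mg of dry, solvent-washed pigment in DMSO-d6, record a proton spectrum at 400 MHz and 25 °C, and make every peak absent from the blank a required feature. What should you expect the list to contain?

This list rests on joint recovery, which admits anything that adheres well enough to get through isolation. The solvent wash is equivalent to the saline rinse, and residues on the pellet to the surface selenite or spare carotenoid. Because only about 5% of the pigment dissolves, traces look prominent. The list will probably be too long, and a cleaner batch could fail for lacking a contaminant.

Expect the lipid dolichol at 1.6, 2.0 and 5.1 ppm, but also expect the first extract to include removable compounds. Establish the fingerprint as follows.

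1. Stir very slowly in 0.7 mL for 48 hours. Sonication is unnecessary.
2. Centrifuge, save the pellet, and record the clear supernatant with WATERGATE and about 8,000 scans.
3. Re-extract that pellet two or three times, recording identically.
4. Run water-suppressed DOSY, starting with a 200 ms diffusion time, and flag peaks that diffuse faster than the 5.1 ppm signal.
5. Require only persistent, unflagged peaks. Omit those at 7.2, 3.7, 4.6 and 5.5 ppm, which wash out.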